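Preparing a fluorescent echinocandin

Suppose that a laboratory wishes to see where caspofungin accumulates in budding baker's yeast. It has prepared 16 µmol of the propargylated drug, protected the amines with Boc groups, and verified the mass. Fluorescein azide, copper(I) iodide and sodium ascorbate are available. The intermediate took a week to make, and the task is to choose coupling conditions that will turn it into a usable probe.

Copper and ascorbate alone may leave this alkyne entirely unreacted. Caspofungin binds metals, and protecting its amines leaves a dense array of hydroxyl and amide groups that probably still sequester the catalyst. A copper ligand therefore belongs in the first attempt.

Combine the peptide with 32 µmol of azide in 2 mL of DMF under argon. Reasonable trial amounts are 3.2 µmol each of copper(I) iodide and 2,2′-bipyridine, premixed, and 6.4 µmol of ascorbate. After two hours at room temperature, use LC-MS to seek a dye-absorbing peak with the summed mass of the reactants. Heat a slow reaction to 60°C.

Isolate confirmed product on C18 (10–90% aqueous acetonitrile, 0.1% TFA). Deprotect for two hours at room temperature in concentrated hydrochloric acid and isopropanol (1:3), and purify again.

This precaution rests on little evidence, and experience varies, perhaps with the azide and conditions. Before committing the batch, test small aliquots with and without bipyridine.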